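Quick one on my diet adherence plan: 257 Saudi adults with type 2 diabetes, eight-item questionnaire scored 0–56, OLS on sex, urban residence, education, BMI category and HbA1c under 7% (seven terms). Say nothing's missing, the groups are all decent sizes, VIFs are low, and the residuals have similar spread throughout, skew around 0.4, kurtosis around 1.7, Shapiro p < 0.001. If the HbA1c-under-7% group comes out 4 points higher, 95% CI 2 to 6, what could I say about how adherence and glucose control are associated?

My first thought is whether that Shapiro result threatens the interval. Exact least squares intervals were derived for continuous outcomes with normal errors, and a bounded questionnaire total doesn't quite have those. In a sample this size, though, what I need is an approximately normal coefficient estimate, which depends on independent observations, reasonably even variance and no handful of people dominating the fit. With 257 adults, seven terms, decent group sizes and similar residual spread, those conditions look well met.

A skew of 0.4 is mild. If 1.7 is ordinary kurtosis, the tails are light, possibly with two humps, and if it's excess kurtosis, they're only moderately heavy. Either largely averages out in a group comparison. The interval implies a standard error of about 1, which would have to be understated by half for the interval to reach zero. I'd expect this non-normality to change it very little, so I see no need to transform the score or switch models.

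I also wonder about direction. Better adherence could improve HbA1c, but people who know their results are good might rate their diet more favourably, and medication or diabetes duration could influence both. That limits a causal claim while leaving the association you asked about intact.

So I'd report it as it stands: among these Saudi adults with type 2 diabetes, those with HbA1c under 7% scored on average 4 points higher on the 0–56 adherence scale than those at 7% or above (95% CI 2 to 6), adjusting for sex, residence, education and BMI category. Assuming higher scores mean better adherence, that is good evidence that better reported adherence goes with better glucose control. The difference is modest, about 7% of the scale's range, and doesn't by itself show that adherence caused the better control.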